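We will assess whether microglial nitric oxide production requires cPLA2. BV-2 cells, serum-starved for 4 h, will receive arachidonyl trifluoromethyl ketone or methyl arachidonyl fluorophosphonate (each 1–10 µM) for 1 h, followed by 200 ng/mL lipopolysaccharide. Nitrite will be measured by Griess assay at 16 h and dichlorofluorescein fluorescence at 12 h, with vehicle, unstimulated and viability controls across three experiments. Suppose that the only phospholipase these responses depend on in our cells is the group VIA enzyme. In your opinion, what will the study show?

The reasoning behind this design is that a response blocked by two cPLA2 inhibitors must need cPLA2. Both compounds, however, are arachidonyl analogues with an electrophilic group that attacks an active-site serine. They distinguish cPLA2 well from secreted phospholipases, which use a histidine-based mechanism. Using them to identify cPLA2 silently assumes that no other sensitive serine hydrolase drives the response.

That assumption fails here. The group VIA enzyme, calcium-independent iPLA2β, also uses a catalytic serine and is inhibited by both compounds. To avoid confusion, they would need to spare it at 1–10 µM, but this range overlaps their activity against it, particularly in serum-free medium with no albumin to bind them. Agreement between the drugs offers little reassurance, because they share the same unwanted target.

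Toxicity could also lower both signals, but the viability controls should expose losses large enough to matter. They cannot reveal inhibition of the wrong enzyme in healthy cells.

The study will most likely show lipopolysaccharide raising nitrite and dichlorofluorescein fluorescence, with both inhibitors reducing these responses in a dose-dependent way at tolerated concentrations. This will look like a requirement for cPLA2, although the cause is inhibition of group VIA. To separate them, the design should include a more selective cPLA2α inhibitor, such as pyrrophenone at submicromolar concentrations, and knockdown or knockout of Pla2g4a and Pla2g6 individually. Under the stated supposition, only removing Pla2g6 should suppress the responses. Inhibition by (S)-bromoenol lactone would add support, though that compound has other targets too.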